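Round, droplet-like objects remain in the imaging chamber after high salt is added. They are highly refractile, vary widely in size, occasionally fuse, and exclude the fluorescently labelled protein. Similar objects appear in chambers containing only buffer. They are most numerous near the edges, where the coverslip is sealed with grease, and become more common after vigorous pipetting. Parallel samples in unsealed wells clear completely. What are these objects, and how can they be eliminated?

They are almost certainly droplets of sealing grease, or oil released from it. Their presence in buffer alone rules out protein condensates, and their concentration near the seal, their increase with pipetting and their absence from unsealed wells all point to the grease. Oil droplets are refractile, fuse, exclude soluble protein and survive high salt.

The only serious alternative is trapped air. Bubbles have a thick, dark rim in brightfield, rise to the upper surface and often shrink or grow over minutes. For a quick confirmation, pipette buffer equally hard into chambers made with and without grease. If needed, add about 1 µM Nile red, which should stain oily droplets but leave bubble interiors dark.

To eliminate them:

1. Replace the grease with an adhesive imaging spacer, typically 120 µm thick, or a parallel pair of double-sided tape strips for short experiments. A glass-bottom plate sealed with film is better for long incubations or repeated additions.
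2. Use fresh slides and coverslips, and replace any buffer aliquot touched by a greasy tip. Silicone grease spreads readily on gloves and forceps and is difficult to wash off.
3. Mix the sample and salt gently in a tube before loading. For additions on the microscope, pipette slowly into an open well, and avoid pushing to the second stop, which introduces air.
4. If grease must be used, apply a thin bead with an air gap between it and the sample, avoid sliding the coverslip, and image near the centre.
5. If bubbles remain, bring the buffers to the imaging temperature and degas them before use.

Check the new chamber with buffer alone, then repeat the salt challenge. The complete clearing in unsealed wells already indicates that the protein condensates are salt-reversible. In existing images, count only objects enriched in labelled protein, and repeat any measurements based on brightfield counts or condensate ageing, since oil interfaces can adsorb protein and promote aggregation.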